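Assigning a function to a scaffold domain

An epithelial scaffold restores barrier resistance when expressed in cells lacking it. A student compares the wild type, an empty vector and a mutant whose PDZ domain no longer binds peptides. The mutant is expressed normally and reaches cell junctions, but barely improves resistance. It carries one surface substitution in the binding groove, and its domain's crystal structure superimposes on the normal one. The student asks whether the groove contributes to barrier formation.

Compare the mutant directly with the two controls measured alongside it. Subtract the empty vector resistance from both the mutant and wild-type values, then divide the first difference by the second. A ratio near one means full rescue, and a ratio near zero means none. Repeat with independent cultures, and use their scatter to decide whether any small remainder is real.

The straightforward interpretation is appropriate because of how this mutant was built. When a domain is cut out, the sequences on either side are pulled together, and an activity residing in one of them may be lost. Such an experiment calls for small deletions across the region and its flanks, tests of isolated fragments, and replacements that restore length. Here no residues have been removed, so spacing is preserved, and the domain retains its fold. Deletions within this compact domain would probably just destroy its structure.

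A reproducibly low ratio therefore supports the conclusion that the binding groove is needed for normal barrier formation. Which of its ligands is responsible remains a separate question.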